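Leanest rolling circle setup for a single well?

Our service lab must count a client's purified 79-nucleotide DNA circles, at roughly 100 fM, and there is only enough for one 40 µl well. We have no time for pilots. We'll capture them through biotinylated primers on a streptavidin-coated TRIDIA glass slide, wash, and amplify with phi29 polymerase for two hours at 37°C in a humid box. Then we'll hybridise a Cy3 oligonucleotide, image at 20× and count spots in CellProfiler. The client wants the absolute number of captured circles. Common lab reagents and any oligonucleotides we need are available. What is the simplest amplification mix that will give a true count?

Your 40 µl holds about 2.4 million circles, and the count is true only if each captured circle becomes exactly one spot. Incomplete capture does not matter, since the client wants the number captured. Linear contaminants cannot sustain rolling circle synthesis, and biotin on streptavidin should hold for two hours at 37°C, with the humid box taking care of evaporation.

Will every product gather its label into one visible point? Each carries hundreds of probe sites, but detection depends on the area they cover. A long tethered strand lying across the slide could fade into the background or break into several apparent spots. Every field would share that bias, so consistent counts would not expose it, and you have no second sample.

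This argues for keeping the DNA compact while it grows, without telling you how. The additive and its dose could only be found by trial. On streptavidin-coated glass, ordinary buffer does tend to give dim, irregular products, and 15% PEG 4000 during amplification generally yields about one round, bright spot per captured circle. Oligonucleotides that bridge repeats, although a sensible idea, give far fewer spots. The reason for PEG's advantage remains uncertain, and on an unfamiliar surface you would compare 0, 10, 15 and 20%.

For your TRIDIA well, use 1× phi29 buffer, 0.25 mM dNTPs, 0.2 U/µl phi29 and 15% PEG 4000. A leaner mix risks missing many captured circles.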